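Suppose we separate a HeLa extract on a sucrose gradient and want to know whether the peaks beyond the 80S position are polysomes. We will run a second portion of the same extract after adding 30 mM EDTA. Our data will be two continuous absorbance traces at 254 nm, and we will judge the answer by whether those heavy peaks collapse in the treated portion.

These traces arise mainly because ribosomal RNA absorbs ultraviolet light as the gradient passes through the detector. A message carrying several ribosomes sediments faster than a single ribosome, giving us a series of heavy peaks. EDTA takes away the magnesium that holds ribosomes together, so polysomes come apart and their absorbance moves into the subunit region.

You may recall that EDTA can make a blot misleading. In treated HeLa lysate, RPS10 leaves the 40S peak and runs near the top, so anyone locating subunits with that antibody picks the wrong fractions. But look at what we are measuring today. Our answer comes entirely from absorbance, and wherever RPS10 goes, the RNA still reports the collapse.

So load equal amounts, spin the tubes together and overlay the traces. Look for loss of the heavy peaks and the 80S peak, with a gain in subunits. Expect those subunits to sediment somewhat more slowly than native ones. If the heavy peaks collapse, read them as polysomes in the usual way, with no marker validation needed.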